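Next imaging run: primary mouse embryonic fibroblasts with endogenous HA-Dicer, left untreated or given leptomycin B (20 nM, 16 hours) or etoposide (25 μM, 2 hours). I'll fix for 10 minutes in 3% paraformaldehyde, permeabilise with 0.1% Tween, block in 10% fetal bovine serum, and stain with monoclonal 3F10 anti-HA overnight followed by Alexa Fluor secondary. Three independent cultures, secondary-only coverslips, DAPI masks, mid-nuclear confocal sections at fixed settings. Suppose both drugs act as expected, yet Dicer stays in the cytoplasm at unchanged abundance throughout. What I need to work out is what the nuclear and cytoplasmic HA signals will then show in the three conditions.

The detail to notice is the 0.1% Tween. It is a milder permeabiliser than Triton X-100 and can give antibodies incomplete access to the nucleus after paraformaldehyde fixation. That would matter if there were nuclear Dicer to miss. Here Dicer stays in the cytoplasm, so the nuclei will be dim whether access is good or poor, and the prediction is unchanged.

The cytoplasm should show clear, diffuse or finely granular HA staining of similar intensity in untreated, leptomycin B and etoposide cells. Endogenous expression may make it modest, but it should exceed the secondary-only level.

Within the DAPI masks, the signal should be low and similar in all three conditions. It may sit a little above secondary-only because of nonspecific primary binding and light from cytoplasm above and below these flat nuclei. Mid-nuclear sections and masks drawn slightly inside the nuclear edge will limit the latter.

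Both drugs can work fully without altering this picture. Leptomycin B blocks CRM1 export, so it traps only proteins that enter the nucleus in the first place. Etoposide will produce double-strand breaks, but with no Dicer movement there is no HA signal to redistribute.

All three sets should therefore show stained cytoplasm around dark nuclei, with a low nuclear-to-cytoplasmic ratio and no reproducible treatment difference across the three cultures.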